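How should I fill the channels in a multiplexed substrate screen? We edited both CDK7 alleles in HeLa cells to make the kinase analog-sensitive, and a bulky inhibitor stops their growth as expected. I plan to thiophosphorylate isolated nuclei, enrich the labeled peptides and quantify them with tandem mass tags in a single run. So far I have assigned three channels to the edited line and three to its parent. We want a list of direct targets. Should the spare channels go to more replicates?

Reporter signal above background comes from thiophosphate that your kinase transferred inside the nuclei. Growth arrest shows that the kinase can be blocked, but its native amount may still label too little protein to map. Extra replicates cannot supply missing label.

Before assigning channels, express tagged analog-sensitive CDK7 in the edited line. Confirm the increase by immunoblot, then pull down the tag and check for cyclin H and MAT1, since the added kinase needs its partners.

Label nuclei with and without the construct. Include parental nuclei given analog and overexpressing nuclei given ordinary ATP. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. If specific labeling clearly rises, give your channels to the overexpressing line and those two controls, and look for a known target such as the CDK7-dependent polymerase II tail sites in its noncanonical repeats.

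Recovery may improve severalfold, although evidence across kinases is thin. If the knock-in already labels strongly and yields known substrates, omit the construct. Otherwise, check your hits by inhibitor phosphoproteomics at native expression, because surplus kinase can label unnatural targets.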